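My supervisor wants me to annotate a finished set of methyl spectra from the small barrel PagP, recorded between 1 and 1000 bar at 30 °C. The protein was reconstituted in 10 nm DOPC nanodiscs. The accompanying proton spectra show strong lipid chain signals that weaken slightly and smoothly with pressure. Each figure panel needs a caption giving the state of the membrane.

I will label every panel fluid, just as the pure-lipid diagram indicates. That diagram needs correcting when an experiment approaches gelation, as with DMPC near room temperature, where an embedded barrel can push the transition up by roughly 600 bar.

These discs contain DOPC, which melts near −17 °C. At 30 °C, 1000 bar leaves it far from gelling, so there is no transition in range for the protein to displace. The gentle signal decline fits ordinary compression of a fluid bilayer, and I can write the captions accordingly.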